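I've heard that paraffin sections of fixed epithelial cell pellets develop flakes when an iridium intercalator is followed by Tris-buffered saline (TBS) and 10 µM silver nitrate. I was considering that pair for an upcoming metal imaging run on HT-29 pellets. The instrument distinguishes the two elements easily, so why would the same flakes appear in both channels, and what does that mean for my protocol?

The flakes really contain both metals, so resolving the signals better would change nothing. Probably silver precipitates together with the intercalator. It is also possible that leftover chloride from TBS precipitates silver, which then traps iridium. An overlay would show me shared deposits under either explanation.

That matters for the remedy. Water washes would remove chloride, but might not help if the stains precipitate with each other. They're the first thing to try if I ever find silver essential. I would then compare adjacent sections given iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Single-stain flakes would tell me that the combination isn't the whole problem. I'd trust water only if flakes formed with TBS and vanished with water.

For this run, I don't have to settle the chemistry, because omitting silver prevents mixed flakes either way. I'll keep iridium for nuclei and get boundaries by averaging good cytoplasmic and membrane channels, each scaled to 0–1 between its 0.5th and 99.5th percentiles.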